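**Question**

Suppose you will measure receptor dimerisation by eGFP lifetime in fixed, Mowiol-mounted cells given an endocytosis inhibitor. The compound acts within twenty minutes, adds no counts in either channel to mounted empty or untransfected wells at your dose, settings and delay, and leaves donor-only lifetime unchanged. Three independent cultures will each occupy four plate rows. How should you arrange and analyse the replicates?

**Model answer**

Adding a compound before an optical reading raises the possibility of mistaking its emission for the label's. Dynasore, for example, can persist into the mountant and shorten apparent eGFP lifetime enough to imitate strong FRET in every replicate. Such bias, however, is proportional to the compound's share of detected photons. This inhibitor supplies none under the actual imaging conditions, so no correction is needed.

Place inhibitor, vehicle and donor-only wells in every row, since baselines can differ between rows. Obtain efficiency as one minus the ratio of lifetimes with and without acceptor in that row. Average within cultures, and report the three paired treatment differences with their mean and confidence interval.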